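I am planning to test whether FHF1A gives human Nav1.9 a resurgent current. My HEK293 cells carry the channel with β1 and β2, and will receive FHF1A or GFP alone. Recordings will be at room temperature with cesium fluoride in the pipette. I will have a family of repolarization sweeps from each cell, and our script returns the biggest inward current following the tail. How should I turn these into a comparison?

Straight from that script, your result could credit the GFP cells with resurgence they do not have. Repolarized Nav1.9 develops a slow current lasting at least a second even without an FHF. What A-type FHFs add is a separate, brief hump at the start of the step.

Hold at −120 mV, pulse to +30 mV for 20 ms, and return for 1 s to voltages between +10 and −100 mV. Remove linear leak estimated where channels are closed. Overlay normalized FHF1A and GFP traces to find the hump, looking first near −85 mV.

Set the script to search from 4 ms after repolarization until just before the slow current builds. That starting point avoids the tail and is serviceable, though it can miss the true peak and has not been shown to be the best choice. Divide the largest inward value by the peak transient current at −30 mV.

Do not subtract the slow current. It arrives after the hump, so you would understate resurgence. Compare the early ratios, and list the current after 990 ms as its own result.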